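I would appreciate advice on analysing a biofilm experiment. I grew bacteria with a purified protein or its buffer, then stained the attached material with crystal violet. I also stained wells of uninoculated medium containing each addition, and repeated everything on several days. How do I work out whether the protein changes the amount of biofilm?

Plot the four raw groups first, checking that buffer cultures stain clearly above uninoculated buffer wells. Use those uninoculated buffer wells as the blank for both cultures, and test the difference between cultures across days.

Report the extra staining in protein-only wells separately as interference. Protein can leave more stain without bacteria than with them, so subtracting that reading can manufacture inhibition.

If the cultures match, report no detectable change in staining. A clear decrease cannot come from extra dye retention, while an increase smaller than the interference needs checking by microscopy.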